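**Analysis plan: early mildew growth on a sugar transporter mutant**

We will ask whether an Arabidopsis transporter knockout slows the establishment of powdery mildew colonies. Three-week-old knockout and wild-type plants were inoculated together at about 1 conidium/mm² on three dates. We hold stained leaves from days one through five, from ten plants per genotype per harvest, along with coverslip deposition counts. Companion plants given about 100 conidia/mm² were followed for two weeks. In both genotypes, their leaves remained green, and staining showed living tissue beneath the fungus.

A hasty analysis that treated every colony as independent would overstate our precision, because colonies on one plant share a host. The plant will be our replicate.

We also considered whether day five is too early. That problem arises in mutants with delayed, infection-induced chlorosis or necrosis, where a light dose can postpone the response and make a resistant plant look susceptible. Those mutants call for about 100 conidia/mm² and conidiophore counts per leaf area on day seven. Our companion plants received that dose and stayed green and alive for two weeks, so there is no such response to wait for. The standard sparse assay fits our question, and we will proceed as follows.

1. We will check the coverslip counts to confirm that both genotypes received similar doses on each date.
2. We will code the slides so that the scorer does not know the genotype.
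3. We will scan each leaf along a fixed path and score isolated colonies as they are encountered, including small ones. Touching colonies will be excluded because their structures cannot be assigned to one spore.
4. We will measure total hyphal length per colony through day four.
5. We will count mature conidiophores per colony on day five, retaining colonies that have none. Each plant's value will be its total count divided by the number of colonies scored.
6. We will compare plant means between genotypes at each harvest, with inoculation date as a block. We will report differences with confidence intervals and check that their direction agrees across dates.

Shorter hyphae or fewer conidiophores on the knockout will indicate restricted early colony development. Similar values with narrow intervals will be reported as evidence against a substantial effect at this stage.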